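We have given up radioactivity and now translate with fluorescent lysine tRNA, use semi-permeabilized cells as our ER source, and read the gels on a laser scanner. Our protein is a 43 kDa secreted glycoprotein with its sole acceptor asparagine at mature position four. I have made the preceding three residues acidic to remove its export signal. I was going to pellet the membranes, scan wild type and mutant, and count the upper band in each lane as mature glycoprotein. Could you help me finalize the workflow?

Your scanner sees every chain that incorporates labeled lysine, including precursor stuck outside the ER. Cleavage removes about 0.11 kDa per signal peptide residue, and a glycan adds 2–3 kDa, so precursor and mature glycoprotein can overlap.

This matters because acidic residues just before a sequon can prevent glycosylation while leaving cleavage intact. Wild type can receive its glycan despite the functional export signal next door. Your mutant's processed form could therefore be the lower band, and you would be counting precursor.

1. Build three standards, which are the most important addition. Change the acceptor to glutamine alone, together with your acidic substitution, and together with a mutation that blocks cleavage.

2. Split each reaction and give half proteinase K, keeping the ER membranes intact. Assign only bands that survive.

3. Load all five constructs on one gel, and continue until the 17 or 26 kDa marker has left before scanning.

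4. Compare positions. A mutant level with the glutamine-only and acidic-glutamine standards, beneath wild type, is cleaved and has no glycan. A mutant above the acidic-glutamine standard is glycosylated. If those two standards separate, use the uncleavable construct to tell a retained signal peptide from altered mobility due to charge.

5. Inactivate the protease, denature the protected material and incubate it with and without Endo H. Wild type should descend to roughly the position of an unglycosylated mutant. Any downward shift of the mutant means it carried a glycan.

Please treat the outcome as open. Support for this loss comes from a single protein and substitution in vitro, other labs' findings are mixed, and acidic mutants can stay glycosylated.

If yours does lose its glycan, establish that the glutamine-only protein still binds the receptor and is secreted. Then compare it with the acidic-glutamine protein to test the export signal itself.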